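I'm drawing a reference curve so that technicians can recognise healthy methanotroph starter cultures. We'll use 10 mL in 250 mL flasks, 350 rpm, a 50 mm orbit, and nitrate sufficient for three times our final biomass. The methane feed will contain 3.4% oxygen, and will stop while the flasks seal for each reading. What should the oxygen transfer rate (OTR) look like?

Nitrate exhaustion would be most people's first concern, but your threefold allowance rules it out.

Consider instead that your cultures tap a pool small enough for them to lower. Wherever the level of a pool sets the rate of supply, growing consumption undermines that supply, and the curve can flatten gradually.

Your headspace loses about six times the fraction of its oxygen that air would for equal uptake. Losses can reach a tenth per closure, with further decline across cycles. This probably contributes to rounding, although it isn't proven. A reference with a sharp corner would have your technicians discarding healthy starters.

Draw an exponential rise, then a broad shoulder lasting several hours, easing into a plateau near 14 mmol/L/h. Estimate your own ceiling as the transfer coefficient times oxygen solubility under your feed, allowing 1–2 mmol/L/h less if you scale from air. Leave the timing approximate until you have run your strain, and label the shoulder as normal for this gas.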